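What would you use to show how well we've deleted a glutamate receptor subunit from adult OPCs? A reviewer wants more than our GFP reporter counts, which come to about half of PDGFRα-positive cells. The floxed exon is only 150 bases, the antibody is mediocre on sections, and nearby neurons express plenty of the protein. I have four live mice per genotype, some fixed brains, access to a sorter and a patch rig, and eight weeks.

I would sort OPCs and measure loss of the floxed exon by RT-qPCR, backed by patching if the subunit has a clear functional signature. Both avoid the neuronal signal, and 150 bases is plenty for PCR.

1. Practice on spare mice for two weeks, then use one hemisphere of each experimental animal for sorting and the other for slices.

2. Sort PDGFRα-positive cells into GFP-positive and GFP-negative fractions, aiming for a few thousand each, directly into lysis buffer. Reporter and target can recombine independently, so you need both. Check beforehand that your digestion spares the PDGFRα epitope.

3. Place one primer inside the floxed exon and the other in a neighboring exon, since the deleted transcript may persist. Normalize to two reference genes and check Snap25 for neuronal contamination. If RNA is marginal, measure exon copy number by genomic droplet digital PCR.

4. Patch five to eight GFP-positive OPCs per mouse. For GluA2, measure rectification with 100 µM internal spermine. For GluN1, measure loss of NMDA-evoked current.

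Report results per mouse, weighting the sorted fractions by abundance to estimate overall deletion.

Your fallback is BaseScope on the fixed brains, with an exon-specific probe and Pdgfra colabeling, as the exon is too short for standard RNAscope. Order it now, because custom probes can take weeks.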